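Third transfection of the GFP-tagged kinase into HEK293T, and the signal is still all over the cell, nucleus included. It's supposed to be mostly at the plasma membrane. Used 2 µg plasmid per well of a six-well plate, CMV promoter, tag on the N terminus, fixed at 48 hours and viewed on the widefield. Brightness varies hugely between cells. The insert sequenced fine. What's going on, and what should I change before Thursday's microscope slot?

My best bet is that the N-terminal GFP is blocking membrane targeting. Many membrane kinases, including the Src family, need myristoylation on a glycine at position 2, which can't happen with GFP in front. A receptor kinase's signal peptide can be disrupted in the same way. Check the sequence today, and if either is present, move GFP to the C terminus with a short flexible linker. If targeting depends on a C-terminal lipid anchor instead, leave the tag where it is.

Overexpression comes next. CMV with 2 µg for 48 hours in HEK293T can easily saturate membrane binding sites. Try 100, 250 and 500 ng per well, made up to your usual total with empty vector, and image at 18 to 24 hours. Uneven brightness is normal for transient transfection, and you can use it now by revisiting your existing slides. If dim cells show a rim and bright ones don't, dose is the problem. If all are diffuse, suspect the tag.

The third possibility is free GFP from cleavage, which enters the nucleus readily and would fit your pattern. An anti-GFP western will show whether you have the full-length fusion or a band near 27 kDa. Also confirm that your sequencing covered the junction, because a frameshift or stop there gives essentially GFP alone. Cleavage calls for a different linker or the other terminus.

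For Thursday, transfect the dilution series on Wednesday in poly-lysine-coated glass-bottom dishes, alongside GFP alone and a membrane control such as Lyn-GFP. Image live if possible and use a confocal if you can get one, since widefield haze hides the rim in these cells. If the kinase is recruited only on activation, include a stimulated well.

Start any recloning now, though it may not be ready in time. Meanwhile, antibody staining of the endogenous or untagged kinase will show where it goes without GFP.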